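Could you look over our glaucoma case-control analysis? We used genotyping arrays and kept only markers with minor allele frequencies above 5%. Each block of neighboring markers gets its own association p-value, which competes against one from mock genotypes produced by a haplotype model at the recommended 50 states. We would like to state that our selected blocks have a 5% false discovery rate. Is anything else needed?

Validate the generator and score together first. With marginal p-values, 50-state hidden Markov model knockoffs can overshoot the target even for common markers, probably because they underreproduce correlations with causal variants. Prefer sequential regression knockoffs: regress each marker on correlated neighbors outside its tight-linkage cluster and their existing knockoffs, then add permuted residuals to the fitted values. Simulate hundreds of disease traits with known causal markers on your genotypes, rerun everything, and average the fraction of selected blocks containing none, scoring empty lists as zero. Until that check passes, call 5% nominal.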